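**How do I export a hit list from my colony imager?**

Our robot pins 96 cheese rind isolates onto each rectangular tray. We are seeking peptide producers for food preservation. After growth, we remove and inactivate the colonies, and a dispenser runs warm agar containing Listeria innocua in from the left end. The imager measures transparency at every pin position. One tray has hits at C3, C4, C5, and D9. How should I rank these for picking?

**Best answer:** Three of your hits line up in the direction that the dispenser sends the agar. A poorly diffusing peptide left at C3 could have been smeared over C4 and C5, with some landing as far away as D9. The inhibition would be genuine at all four positions, yet there would be just one producer.

Before exporting, open the full tray image, since readings at pin positions hide what lies between them. Map cleared footprints, continuous smears, and isolated holes separately. Follow smears upstream, flag the positions they cross as uncertain, and leave D9 without an assigned source.

Then grow every candidate on a separate dish, with a colony-free dish as a control. If the origin remains unclear, that means retesting the whole tray. Pick isolates that inhibit reproducibly on their own, whatever the pattern.

Also run a replicate with the tray rotated 180 degrees under the dispenser. Such transport is only lightly documented, but smears that follow the new flow would support it. Rank confirmed hits by broth titration of their peptides against solvent controls.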